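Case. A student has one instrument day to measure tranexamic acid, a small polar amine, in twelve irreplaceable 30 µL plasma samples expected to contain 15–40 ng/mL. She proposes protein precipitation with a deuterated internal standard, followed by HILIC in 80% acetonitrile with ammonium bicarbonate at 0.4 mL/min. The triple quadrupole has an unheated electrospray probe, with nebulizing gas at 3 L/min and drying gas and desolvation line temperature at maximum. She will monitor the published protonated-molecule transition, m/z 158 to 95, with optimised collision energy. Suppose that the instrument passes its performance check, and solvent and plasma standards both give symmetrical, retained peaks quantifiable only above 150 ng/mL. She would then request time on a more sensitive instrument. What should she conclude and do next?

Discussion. The method falls short by at least tenfold, but that does not yet show that the instrument is the limit. Plasma suppression and poor recovery cannot explain it, because solvent standards fail equally. Symmetrical, retained peaks argue against bad chromatography, collision energy has been optimised, and the performance check makes a general fault unlikely.

That check, however, uses its own compound and conditions, and the published transition came from another setup. Choosing HILIC also means sending abundant acetonitrile through this unheated probe at 0.4 mL/min. Evaporation could simply be inadequate, although such an organic-rich eluent usually sprays well. Alternatively, plenty of ions could be forming at a mass that is never selected. Protonated primary amines are known to hold on to acetonitrile, which here would move the precursor from m/z 158 to 199. The hot desolvation line might strip that adduct, but is not guaranteed to. Harsh transfer conditions could instead remove ammonia, giving m/z 141.

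Either diversion would weaken solvent and plasma signals equally, preserve peak shape and resist collision energy tuning, since the ions are rejected before the collision cell. The adduct seems the likelier of the two, though it remains a hypothesis. Monitoring only 158 to 95 cannot distinguish either from poor ionisation, whereas a precursor spectrum takes minutes.

She should therefore conclude only that this transition is too insensitive under these conditions. Before requesting another instrument, she should inject a strong standard and acquire a full first-quadrupole scan across its peak, using the actual mobile phase and flow, because slow infusion in another solvent could hide the effect. If 199 or another related ion dominates, she should optimise a transition from it, with the corresponding change for the deuterated standard.

The twelve samples stay frozen until spiked plasma quantifies acceptably at 15 ng/mL or below. If it does, she can run them that day. If no better precursor appears, or the gain is too small, the request for a more sensitive instrument is justified.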